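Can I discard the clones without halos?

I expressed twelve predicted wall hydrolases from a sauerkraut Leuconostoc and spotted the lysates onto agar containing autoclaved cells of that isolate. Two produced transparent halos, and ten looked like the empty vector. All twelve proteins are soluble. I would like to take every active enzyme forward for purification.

Calling those ten inactive could throw away real hydrolases. A halo, like a cleared gel band, requires the wall to come apart, and a densely cross-linked wall probably survives modest cutting.

Rescreen on a less cross-linked mutant of the same isolate. Penicillin-binding protein deletions are good candidates, provided muropeptide analysis shows more monomers relative to oligomers. Swapping in an unrelated strain may reduce sensitivity.

Harvest mutant and parent at OD600 0.3, wash, and autoclave. Strip half of each with trichloroacetic acid and wash thoroughly. You need both versions because removing wall polymers helps certain enzymes and completely stops others. Pour four sets of plates at equal cell density, starting around 0.2% weight/volume. Spot all the lysates plus the empty vector control, and follow them for about three days.

Purify anything that clears any plate beyond the control, then confirm digestion of your isolate's native and stripped walls in solution.

This extends thin evidence from gels to agar, so use the parental plates to judge whether it helps. Clones that stay negative remain unresolved.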